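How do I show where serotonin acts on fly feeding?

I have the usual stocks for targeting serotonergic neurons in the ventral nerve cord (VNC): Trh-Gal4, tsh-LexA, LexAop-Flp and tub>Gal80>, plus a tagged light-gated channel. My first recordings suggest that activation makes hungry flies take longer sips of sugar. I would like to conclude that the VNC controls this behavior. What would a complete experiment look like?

Start by finding out which cells you are activating. That combination removes most brain expression, but a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons can remain. Judging by position, the SEL cells are sugar-responsive ones. Calling the line VNC-specific could therefore assign a brain effect to the cord, however many flies you record.

First, co-stain for the channel's tag and serotonin in the exact genotype you assay. Inspect both clusters in several animals and count the labeled cells. Until you have evidence otherwise, assume they express the channel.

Next, test the intersection alongside the full driver and a brain-restricted version carrying tsh-Gal80. The restricted lines may overlap in the brain, so do not treat them as complementary halves.

Record each line fed and after roughly a day of starvation. VNC serotonin slows walking, so let food contact trigger a brief pulse, such as two seconds. Titrate the light, and run both unlit siblings and illuminated genetic controls.

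Then calculate separate effect sizes for sip duration and inter-sip interval. Use Cohen's d = (test mean − control mean)/pooled SD for approximately normal data, or Cliff's delta = P(test > control) − P(test < control) otherwise. Compare signs across lines and hunger states. Even opposite signs cannot establish a VNC origin, because a handful of brain cells may oppose the larger population.

If imaging confirms the residual cells, your conclusion is that activating VNC, SEL and PLP neurons together lengthens sips in starved flies. To go further, drive SEL selectively, or eliminate the brain expression, verify its absence and repeat the assay. Only persistence in that last experiment justifies crediting the VNC.

Existing evidence is thin, covers males on sucrose, and does not separate these groups. Neither a feeding-promoting role for SEL nor an indirect locomotor explanation is established.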